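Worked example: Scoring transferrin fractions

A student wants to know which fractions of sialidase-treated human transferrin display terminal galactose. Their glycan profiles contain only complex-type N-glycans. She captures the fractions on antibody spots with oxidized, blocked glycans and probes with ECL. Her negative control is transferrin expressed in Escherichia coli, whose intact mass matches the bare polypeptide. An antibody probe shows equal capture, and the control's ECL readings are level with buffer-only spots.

The student can use her control and calculate the cutoff in the ordinary way.

Extra care is needed when a control carries glycans and is presumed negative merely because they lack galactose. Yeast protein showing only high-mannose N-glycans can bind ECL, GSL-1 and EEL, sometimes giving more ECL or GSL-1 signal than a galactosylated form. A cutoff drawn from it can conceal real positives. Laboratories disagree on how general this is, so readers should check their own control against buffer.

Here the control is bacterial and carries no glycan at all, and its readings already show that it does not bind ECL. The fractions also contain no high-mannose glycans to confuse their interpretation. She therefore has no reason to replace the control.

She takes the mean of its replicate wells and adds three standard deviations. Working at dilutions where signal rises with input, she scores fractions above that value as ECL-positive. With the glycan profiles as support, she reads those signals as terminal galactose.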